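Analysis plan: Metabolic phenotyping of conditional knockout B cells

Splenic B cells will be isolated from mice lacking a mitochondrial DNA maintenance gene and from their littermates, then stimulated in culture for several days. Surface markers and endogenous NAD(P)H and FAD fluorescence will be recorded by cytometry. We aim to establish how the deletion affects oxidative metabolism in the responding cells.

Baseline fluorescence alone will not be used to rank respiration. Experience with inhibitors predicts NADH buildup and a reduced FAD/(NAD(P)H+FAD), but a sustained defect can erase most of the NAD(P)H increase that follows stimulation, leaving poorly respiring cells with the higher ratio.

We will calculate ratios from median intensities within matched live subsets, acquired at one temperature, and make three comparisons.

First, stimulated cells will be compared with resting cells of the same genotype, channel by channel, to identify a missing NAD(P)H increase.

Second, genotypes will be compared separately in glucose-free and glucose-containing media after 45–60 minutes of equilibration. A spare starved aliquot will receive 10 mM glucose, with rising NAD(P)H and a falling ratio indicating preserved glucose use.

Third, as the primary test, NAD(P)H will be tracked to a plateau after oligomycin, titrated around 10 µM. Knockouts with a high ratio that barely respond, while littermate cells do, will be provisionally classed as respiration-deficient.

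Support for the reversal is modest and varies among laboratories. Our own controls will set its direction and size, and oxygen consumption will determine the final classification.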